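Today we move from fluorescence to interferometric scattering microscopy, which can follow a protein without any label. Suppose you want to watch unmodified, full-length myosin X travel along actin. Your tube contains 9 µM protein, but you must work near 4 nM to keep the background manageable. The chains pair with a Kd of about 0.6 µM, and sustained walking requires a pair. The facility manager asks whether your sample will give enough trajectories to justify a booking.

Take the booking. An equilibrium calculation says that barely 1% of chains will be paired, but it assumes they have had time to adjust. In your tube, over 80% are paired. Dilution starts a decay from that high value toward the low one, with the excess shrinking as exp(−k_off·t). Changing the detector changes none of this.

Can you get that rate from Kd? Only by guessing an on-rate, and the guess is too loose to cancel an experiment over. Nor is autoinhibition decisive, because you need just a minority walking. Freshly diluted myosin X supplies that minority without cargo.

So do all the slow work first. Attach the actin, align, focus and record your background. Only then dilute into ATP buffer, load and acquire immediately. Go back to the concentrated tube for every chamber.

The dimer lifetime has not been measured, so find your own window. Follow runs per actin length per minute as the dilution ages, and compare a portion left standing before loading. Lower activity in that portion would support the idea that you are watching surviving pairs.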